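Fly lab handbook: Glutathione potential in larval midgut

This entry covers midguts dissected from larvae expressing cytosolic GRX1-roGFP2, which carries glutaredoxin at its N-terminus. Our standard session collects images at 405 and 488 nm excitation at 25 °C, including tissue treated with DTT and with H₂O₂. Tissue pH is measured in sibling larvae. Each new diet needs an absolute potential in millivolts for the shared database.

1. Use this fusion's midpoint, about −290 mV. Although glutaredoxin is a catalyst, attaching it can alter the sensor's disulfide stability. Free roGFP2's customary −280 mV would make entries about 10 mV too oxidizing.
2. Verify the midpoint when possible, because the supporting evidence is limited. Equilibrate free and fused proteins side by side for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0 (standard potential −323 mV), then fit both curves. Other linkers or orientations need their own titration.
3. Subtract background and calculate the 405/488 ratio, R. Measure Rred, Rox and k (oxidized/reduced intensity at 488 nm) in treated midguts, since calibration in solution may not transfer.
4. Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], because the raw ratio is not linear in oxidation.
5. Calculate E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), in mV, substituting your fitted midpoint if available.
6. Flag oxidation outside 10–90%, where precision collapses. Record the midpoint and pH so that others can recalculate.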